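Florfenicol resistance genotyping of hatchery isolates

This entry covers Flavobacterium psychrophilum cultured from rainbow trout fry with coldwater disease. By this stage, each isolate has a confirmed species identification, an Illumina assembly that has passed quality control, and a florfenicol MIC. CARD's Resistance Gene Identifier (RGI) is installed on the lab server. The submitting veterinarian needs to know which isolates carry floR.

People usually trust RGI's default table, but it can omit an intact, 99%-identical floR that narrowly misses the bitscore cutoff.

1. Add `--include_loose` to `rgi main`, because such hits are otherwise hidden.
2. Require at least 80% identity, 80–120% of reference length and near-complete alignment, because most Loose hits are distant relatives.
3. Confirm with ResFinder, allowing imperfect matches, because it scores independently. Align disputed genes directly.
4. Check against MICs and any known carrier, because these thresholds are unvalidated.
5. Report negatives as "not detected" with versions and thresholds, because cutoffs change.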